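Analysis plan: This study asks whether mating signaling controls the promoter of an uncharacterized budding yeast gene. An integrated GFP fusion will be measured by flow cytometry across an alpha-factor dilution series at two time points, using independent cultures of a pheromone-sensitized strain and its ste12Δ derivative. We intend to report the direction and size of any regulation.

The primary outcome will be fold change in scatter-normalized fluorescence. Raw fluorescence is unsuitable because pheromone can increase reporter per cell about three- to fourfold independently of the promoter, even without FAR1. That increase rises with dose and disappears without Ste12, so neither planned comparison establishes specificity.

Every dose and time will include a reporter-free strain and PGK1 and TDH3 promoter fusions matched for reporter, locus and background. Gates will retain shmooing cells.

We will subtract treatment-matched autofluorescence to obtain F, then calculate N = F/SSC using linear side scatter. The outcome, N(treated)/N(untreated), will be accepted only where both constitutive controls give values near one.

As a cross-check, we will calculate R/B, where R is the candidate's F(treated)/F(untreated) and B is the corresponding control ratio. Replicate uncertainty in both will be propagated. B will be measured in each condition because its size may differ in our strain.

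Raw and corrected estimates will appear together. Corrected values indistinguishable from one will indicate no detectable specific regulation, and clear departures will prompt mRNA measurement.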